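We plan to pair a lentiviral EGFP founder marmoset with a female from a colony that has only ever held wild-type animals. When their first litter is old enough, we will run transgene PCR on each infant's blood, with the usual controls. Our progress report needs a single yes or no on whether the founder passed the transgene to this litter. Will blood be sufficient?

Yes. Blood misleads when you ask which infant is a carrier, because marmoset littermates swap blood stem cells in the womb. Confirming an individual takes PCR on fibroblasts frozen, thawed and recultured for at least 5 days.

Your question concerns the litter as a whole. With a wild-type mother, transgenic cells in any infant mean that at least one embryo inherited the gene from the father, whichever embryo supplied them. Run the blood PCR with host-gene, wild-type and diluted-carrier controls, and report transmission if any sample is positive.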